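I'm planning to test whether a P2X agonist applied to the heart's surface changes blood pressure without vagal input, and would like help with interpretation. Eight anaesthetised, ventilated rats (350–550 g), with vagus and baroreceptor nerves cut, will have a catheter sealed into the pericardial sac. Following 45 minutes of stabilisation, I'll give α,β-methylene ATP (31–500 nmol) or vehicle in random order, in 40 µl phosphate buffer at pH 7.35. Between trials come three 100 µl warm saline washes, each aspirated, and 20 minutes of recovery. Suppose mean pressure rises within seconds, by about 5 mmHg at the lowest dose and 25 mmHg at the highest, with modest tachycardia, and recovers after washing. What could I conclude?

The injection itself could stretch the sac or stimulate nerve endings, but 40 µl of near-physiological buffer is small for rats this size, and aspiration limits accumulation. Compression would tend to lower pressure, and a fixed volume cannot explain a rise that grows from 5 to 25 mmHg with randomised doses. Your vehicle trials will measure any small contribution directly.

Absorbed agonist could also constrict vessels through P2X1 receptors. That would require a substantial amount to leave a sealed sac within seconds, which is less likely than activation of nerve endings just beneath the epicardium. The accompanying tachycardia also fits sympathetic activation better than vasoconstriction alone.

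Provided vehicle does little, you could conclude that pericardial α,β-methylene ATP produces a reversible, dose-dependent pressor response that requires neither the vagi nor arterial baroreceptor input. The likeliest explanation is a sympathetic reflex initiated by P2X receptors on cardiac spinal afferents. Its size applies to this denervated preparation, which lacks baroreflex buffering. To establish the receptor and pathway as well, you could test whether a pericardial P2X antagonist and interruption of the upper thoracic afferents each abolish it.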